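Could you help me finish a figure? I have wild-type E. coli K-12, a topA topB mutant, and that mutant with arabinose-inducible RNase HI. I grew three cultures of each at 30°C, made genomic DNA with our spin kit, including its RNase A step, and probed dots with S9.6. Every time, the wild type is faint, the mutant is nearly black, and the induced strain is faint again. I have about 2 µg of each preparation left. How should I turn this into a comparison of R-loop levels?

Use the remaining DNA for one more blot before quantifying. S9.6 recognizes double-stranded RNA as well as hybrids, and RNase A can leave enough of it to make a black spot. Your rescue does not exclude this. R-loops may cause truncated, structured RNAs to pile up, so inducing RNase HI could lower the contaminant too. That explanation is tentative, but your pattern could come from RNA, hybrids or both.

1. Confirm that all nine preparations were extracted alike. If you remake them, try half the kit's RNase A throughout, since it can also attack hybrids.
2. From every preparation, put about 300 ng into each of three tubes containing RNase III buffer.
3. Add about 2 units of RNase III, which cuts double-stranded RNA, to tube A. Add the same plus RNase H to tube B. These two tubes provide the essential comparison. Leave tube C without enzyme.
4. Hold all tubes at 37°C for three hours.
5. Extract with phenol/chloroform, precipitate with ethanol, and resuspend in equal volumes.
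6. Spot half of each on the same membrane, probe with S9.6, and take an unsaturated image.
7. Check that B is almost empty. If it is not, repeat with more enzyme or a longer incubation. Whatever remains in B does not count as hybrid.
8. Calculate A − B for each culture, and compare those values across strains. Do not use the wild type as a common background, because each strain carries its own amount of contaminant.
9. Calculate C − A to see how much double-stranded RNA contributed in your hands.

If A − B is high in the mutant and drops on induction, you have evidence of hybrid accumulation, and the rescue now supports it. Heavy contamination can coexist with such a result. Present the differences as semiquantitative, and remember that a blank wild type may still have had R-loops that were rare, brief or lost during extraction.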